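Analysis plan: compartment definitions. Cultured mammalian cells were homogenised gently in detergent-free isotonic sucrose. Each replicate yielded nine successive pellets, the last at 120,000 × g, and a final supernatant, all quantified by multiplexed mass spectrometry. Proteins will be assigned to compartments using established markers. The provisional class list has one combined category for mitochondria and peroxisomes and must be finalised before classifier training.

Nine graded spins after gentle lysis can resolve these organelles despite cross-contamination, probably by size, so they will start as separate classes. Using sum-normalised profiles, we will divide mean between-class Euclidean marker distance by each within-class mean, merging only where ratios approach one. Peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion are likelier candidates. An 8–18% equilibrium iodixanol gradient could separate mitochondria and peroxisomes less well, although denser gradients after pelleting resolve them in mouse liver, with peroxisomes lower. Because these expectations derive from one human line and laboratories differ, the analyst must confirm them against our markers.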